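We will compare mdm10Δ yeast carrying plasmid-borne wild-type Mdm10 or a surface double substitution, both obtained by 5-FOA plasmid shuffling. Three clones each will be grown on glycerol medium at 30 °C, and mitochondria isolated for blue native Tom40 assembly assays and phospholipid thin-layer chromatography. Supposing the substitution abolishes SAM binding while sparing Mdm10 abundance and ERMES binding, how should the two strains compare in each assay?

A cell emerging from 5-FOA selection has lost its covering plasmid but has never been without Mdm10. The substituted protein still joins ERMES, so ER contacts, lipid exchange and mitochondrial shape should largely persist. What the cell lacks is Mdm10 at SAM, where it promotes Tom40 release and assembly with Tom22.

Loss of mitochondrial DNA could cause secondary import and lipid defects, but it would have to affect a substantial share of the harvested cells. Intact ERMES makes frequent loss unlikely, and any cell that does lose its genome stops dividing on glycerol. The harvest will therefore consist overwhelmingly of respiring cells. During cold isolation, their mitochondria retain both their bulk lipid composition and the genetically fixed SAM-binding defect, so the relevant state reaches the assays.

The mutant should assemble imported Tom40 less efficiently than wild type, showing slower and weaker formation of the mature TOM complex, at roughly 400 to 450 kDa, on blue native gels. Earlier intermediates may also change, but reduced mature complex is the firmest prediction. Thin-layer chromatography should show essentially wild-type phospholipids, including cardiolipin and phosphatidylethanolamine, because the ERMES function is preserved.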